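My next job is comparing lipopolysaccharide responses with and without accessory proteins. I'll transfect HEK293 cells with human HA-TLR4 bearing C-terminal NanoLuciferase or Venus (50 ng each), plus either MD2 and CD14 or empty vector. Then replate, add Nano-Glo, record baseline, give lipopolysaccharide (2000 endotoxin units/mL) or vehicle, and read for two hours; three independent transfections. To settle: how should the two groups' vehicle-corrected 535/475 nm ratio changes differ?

NanoLuciferase transfers energy to Venus when the two lie within roughly 10 nm, so the 535/475 nm ratio reports the proximity and orientation of the TLR4 tails. TLR4 does not recognise lipopolysaccharide effectively alone. CD14 delivers the ligand to MD2, and loaded MD2 bridges two receptors, bringing their cytoplasmic domains together. HEK293 cells supply essentially no functional MD2 or CD14. The dose, roughly 200 ng/mL depending on the preparation, is ample for the complete receptor.

Could bulky tags beside the signalling domain leave me measuring a dead receptor? To change this comparison, they would have to prevent surface expression or ligand-driven pairing. TLR4 generally tolerates C-terminal fluorescent proteins, and binding and pairing are driven by the extracellular domains, across the membrane from the tags. The readout needs no downstream signalling, both groups carry the same fusions, and baseline luminescence will show donor expression. The tags give me no reason to change the prediction.

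With MD2 and CD14, I expect the vehicle-corrected ratio to rise over minutes to tens of minutes, then level off. The absolute change will probably be small, because intracellular receptors add background and only some pairs contain both donor and acceptor. With empty vector, the change should stay near zero, even if there is appreciable baseline transfer. I'll compare the areas under the corrected curves, treating each transfection as one replicate, and read the difference as accessory-protein-dependent receptor association or rearrangement.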